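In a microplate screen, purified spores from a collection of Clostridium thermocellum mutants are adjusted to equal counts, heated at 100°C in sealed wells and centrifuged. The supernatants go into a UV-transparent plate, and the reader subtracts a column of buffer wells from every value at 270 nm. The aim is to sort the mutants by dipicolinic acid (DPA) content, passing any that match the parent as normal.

Each well reports path length multiplied by the summed contributions of all its absorbing solutes. Subtracting buffer removes only plate and solvent, leaving DPA plus whatever else that preparation sheds. An empty mutant with abundant background can therefore pass, although how commonly is unknown.

Material present without heating appears in an unheated twin well too, so it cancels in ΔA270 = heated − unheated. Give every preparation that twin, kept at 37°C. Other absorbers released by heat do not cancel, so verify both plates with terbium fluorescence, which detects DPA specifically, using standards in matching buffer.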